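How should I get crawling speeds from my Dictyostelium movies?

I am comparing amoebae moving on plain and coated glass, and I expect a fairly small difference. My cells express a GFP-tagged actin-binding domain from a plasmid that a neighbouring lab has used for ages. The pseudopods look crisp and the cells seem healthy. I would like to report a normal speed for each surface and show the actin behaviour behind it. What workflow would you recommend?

First find out whether your probe changes the speed. Anything that binds actin may affect movement, and neither crisp pseudopods nor years of use rule that out.

Drosophila pupal fat body cells illustrate why. Under Lsp2-Gal4, Utrophin-GFP slows them and visibly distorts their actin, but GMA-GFP changes their speed without those distortions. LifeAct-GFP is the choice there because it has no significant effect on speed. That ranking comes from one system and may partly reflect expression level, so treat LifeAct only as a candidate for your amoebae.

1. Put a red nuclear marker in your parent strain. From it, make cells with the probe and cells with the empty vector, under the same selection.
2. Film both on each surface at low magnification. Match developmental stage, density, temperature and frame interval. Sparse frames miss turns and lower the apparent speed.
3. Repeat with independent cultures on several days, using their variability to decide how many you need.
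4. Track the nuclei automatically, repair wrong links, and apply one minimum track duration throughout, suited to how long your cells stay in view.
5. Divide each path length by its duration and take a mean for each culture.
6. For each surface, compute bias = (speed with probe / speed without probe) − 1. Get a confidence interval using cultures as replicates, and check that it excludes biases comparable to your expected coating effect. Failing to reach significance does not show that the probe is harmless.
7. Take fast confocal movies and look for unusually persistent cortex, thick bundles or internal rings.

Keep the probe only if both its speed bias and its actin dynamics are acceptable. Otherwise try lower expression or another probe, and repeat the check, as you should after any change of promoter or fluorophore. Until then, describe your existing numbers as speeds of probe-expressing cells.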